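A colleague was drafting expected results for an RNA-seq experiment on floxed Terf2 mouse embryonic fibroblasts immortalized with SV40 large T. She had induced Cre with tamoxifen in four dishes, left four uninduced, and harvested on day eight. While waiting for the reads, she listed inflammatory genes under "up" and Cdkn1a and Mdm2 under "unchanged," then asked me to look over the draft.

Most people would start as she did, reasoning that large T blocks p53 and its targets must stay flat. But the gene is still there, and days of signaling from uncapped telomeres can probably activate enough protein to overcome the restraint. I told her to predict a clear rise in Cdkn1a, possibly among the top hits, a rise of less certain size in Mdm2, and stalled proliferation. When the reads arrive, she should test the ranked genes for Hallmark p53 enrichment before explaining anything by p53 inactivation.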